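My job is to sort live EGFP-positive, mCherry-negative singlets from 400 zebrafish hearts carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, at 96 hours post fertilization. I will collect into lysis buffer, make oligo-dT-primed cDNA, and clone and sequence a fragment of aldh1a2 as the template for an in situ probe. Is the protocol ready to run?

I pause at "negative", since it's an all-or-nothing entry condition. Those tend to lose whichever real cases are atypical, leaving a lopsided remainder. Hearing researchers who test brain responses only at a tone's central frequency miss listeners who respond only at a side frequency.

And these are just the fish in which it happens. Some ventricular epicardial cells are dimly mCherry-positive, so my tube will be short of ventricle and probably rich in outflow tract. For an expression profile of the whole epicardium, I would image the double positives and keep them.

But could that change my clone? I need some aldh1a2 transcript, and epicardium in both regions makes it. The fragment will be the same whichever region supplies it, and I am inferring nothing from its abundance. The protocol is ready. I'll set the usual gates on nonfluorescent and single-colour hearts, collect the green-only cells and make the cDNA.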